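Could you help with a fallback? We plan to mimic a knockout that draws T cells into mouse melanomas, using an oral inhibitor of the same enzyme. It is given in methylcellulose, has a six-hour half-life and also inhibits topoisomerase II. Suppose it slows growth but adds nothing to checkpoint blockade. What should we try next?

Your knockout is confined to the tumor, but your drug circulates. Anything distributed so widely can impair the cells you hope to recruit while slowing growth by another route. Dividing leukocyte precursors could be vulnerable here, making a good target look useless for immunotherapy.

That is only a suspicion in melanoma. In mouse lung cancer, acriflavine can match Ago2 deletion on growth and pass target and body-weight controls, yet halve the leukocytes that deletion triples. Unlike deletion, it can work without adaptive immunity. The cause is unproven, and labs report mixed results.

So count CD45+ cells per milligram around day five, examining blood, spleen and treated knockout tumors if they fall. Test drug against vehicle, and knockout against wild type, in normal and Rag2-deficient mice. Unless infiltration and immune dependence both agree, evaluate another compound before repeating the combination.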